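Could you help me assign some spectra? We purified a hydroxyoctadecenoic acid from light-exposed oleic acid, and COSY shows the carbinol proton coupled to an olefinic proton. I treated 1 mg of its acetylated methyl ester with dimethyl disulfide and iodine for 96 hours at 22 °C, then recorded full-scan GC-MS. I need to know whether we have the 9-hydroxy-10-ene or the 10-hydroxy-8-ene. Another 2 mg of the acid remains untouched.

Your peaks arise mainly by substitution. Acetate leaves, probably giving an allylic cation, and methylthio attaches at either end. A double bond survives, so searching for simple addition will fail. Expect roughly 60% thioethers, with only about a quarter reaching the tris(methylthio) stage.

Begin with the thioethers at mass 342, 12 below your ester. Their fragments equal 86 plus the mass of either group flanking the allylic unit. The 9-hydroxy candidate predicts m/z 185 and 243, while the 10-hydroxy candidate predicts 199 and 229. Examine both edges of the peak, since each candidate alone gives two overlapping isomers.

Next, seek support from the tris products at mass 436. Their fragments should be 159 and 217, or 173 and 203, respectively.

These ions fix only the three-carbon unit. Hydrogenate some untouched acid over Adams' catalyst, acetylate, methylate, and confirm the oxygen position by alpha cleavage.

You could also react the unacetylated methyl ester for one day to obtain mainly the normal bis(methylthio) adduct. Avoid acid hydrolysis afterward, which leaves mostly thioethers.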